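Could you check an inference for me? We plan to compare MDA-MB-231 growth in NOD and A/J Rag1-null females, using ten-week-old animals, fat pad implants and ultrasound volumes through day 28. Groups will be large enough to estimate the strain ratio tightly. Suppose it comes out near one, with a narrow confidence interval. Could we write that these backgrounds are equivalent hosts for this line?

The standard objection to a negative result is low power, which your narrow interval would answer.

Your sentence, however, reaches beyond the one circumstance you will sample. Precision tells you how small a difference is there, and says nothing about its size when the circumstances change.

You will have sampled the mammary gland, where this line's strain differences can be undetectable. Under the skin, NOD tends to support larger tumors than A/J. The reason is unsettled, and sex or surgery may contribute, but a reader choosing A/J for flank work on your word could be disappointed.

You could write that the hosts are interchangeable for tumor size in the fat pad, at your dose, through day 28. For anything broader, randomize each strain between flank and fat pad, match age and cell dose, and test the strain-by-site interaction. Include C57BL/6, whose flank tumors should lag NOD's. Keep both sites, because some host effects, such as that of integrin α11, may register only in the fat pad.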